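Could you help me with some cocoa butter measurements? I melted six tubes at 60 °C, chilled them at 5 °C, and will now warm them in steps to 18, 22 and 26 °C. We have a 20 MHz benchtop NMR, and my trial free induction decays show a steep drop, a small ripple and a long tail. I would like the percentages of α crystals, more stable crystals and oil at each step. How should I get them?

Record about 100 µs of free induction decay (FID), followed by CPMG echoes until the oil signal has decayed. Avoid fitting one function per phase. A single damped sinc probably cannot describe real β/β′ crystals, so the α Gaussian takes up the remainder. It can claim a quarter of the signal with no α present, and make α look dominant in your partly melted tubes.

Fit the whole decay by non-negative least squares, varying only these amplitudes:

- For α, use 20 Gaussians, exp[−½(t/T)²], with T spaced linearly over just 11–13 µs.
- For β/β′, use 40 terms exp[−½(Bt)²]·sin(At)/(At), with A spaced linearly over 0.145–0.190 rad/µs, plus 100 exponentials, exp(−t/T), over 17–45 µs.
- For semisolid, use 100 exponentials from 50 µs to 2 ms.
- For oil, use 100 exponentials from 2 ms to 1.2 s.

Space all exponential time constants logarithmically. Fix B beforehand by minimising residuals for well-tempered butter, expecting 0.060–0.067 µs⁻¹. Divide each class's summed amplitude by the total, and report semisolid separately.

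The fractions are semi-quantitative and cannot separate β from β′, so confirm representative tubes by X-ray diffraction.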